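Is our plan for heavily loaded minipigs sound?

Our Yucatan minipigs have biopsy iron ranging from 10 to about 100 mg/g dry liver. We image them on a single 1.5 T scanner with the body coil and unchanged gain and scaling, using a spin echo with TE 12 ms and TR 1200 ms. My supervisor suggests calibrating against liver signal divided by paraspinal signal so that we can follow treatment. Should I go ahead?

Your supervisor's choice suits this acquisition. The time to hesitate over a muscle denominator is when a stable scanner is run at short TR, particularly with iron below about 34 mg/g. There, variation in muscle can outweigh whatever scaling error it cancels. You are scanning at TR 1200 ms, where that penalty is not expected and the ratio may be slightly more precise. Together with TE 12 ms, it also covers your wide range.

Choose a central slice and average about a square centimetre of even, vessel-free liver, then a similar patch of paraspinal muscle. With Q as their quotient, fit ln(iron) = a + bQ and predict with exp(a + bQ). Handle serial scans through a mixed model with an animal random effect and variance that changes with Q.

Allow for individual estimates missing biopsy by up to roughly 30% either way. That figure has only limited support, so establish your own by predicting each pig from a curve fitted to the others and plotting the percentage discrepancies.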